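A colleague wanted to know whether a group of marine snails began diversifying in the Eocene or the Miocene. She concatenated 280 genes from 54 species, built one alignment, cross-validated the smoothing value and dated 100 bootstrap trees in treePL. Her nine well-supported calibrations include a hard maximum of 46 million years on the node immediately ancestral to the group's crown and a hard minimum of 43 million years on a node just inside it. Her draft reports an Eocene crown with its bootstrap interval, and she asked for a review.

Check first where the calibrations sit relative to the crown. When an age hangs on one distant calibration, realigning or filtering can change relative branch lengths and move the date far outside its bootstrap interval, so it needs re-dating under alternative processing. Here, the neighboring bounds hold the crown between 43 and 46 million years under any alignment, and that whole window is Eocene. Reprocessing could not change her answer. She should report the age and interval as drafted, stating as usual that both are conditional on the calibrations.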